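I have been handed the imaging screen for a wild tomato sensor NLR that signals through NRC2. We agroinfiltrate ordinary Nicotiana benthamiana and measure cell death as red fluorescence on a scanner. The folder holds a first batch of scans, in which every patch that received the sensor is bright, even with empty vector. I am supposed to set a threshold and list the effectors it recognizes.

A foreign sensor can switch on N. benthamiana's own NRC helpers without any effector, and tissue killed that way glows just like a true hit. No threshold will separate them. I could weaken the promoter, but the same helpers would be there and might still fire.

So I need nrc2/3/4 seed. If the sensor alone kills wild type and spares the knockout, I will replace the helpers. Simply adding a tomato NRC to wild type would leave the troublesome ones in place.

I'll clone the donor's NRCs and their N. benthamiana counterparts under 35S and scan each in the knockout, with and without sensor. Donor NRC2 is my first choice, but this approach rests on very few sensors, so I must see it stay dark with mine. It must also light up with a known compatible sensor and effector.

Then each knockout patch gets sensor, that helper and one effector, starting at OD600 0.2, with scans on day three. Sensor plus helper sets my baseline, and hits must go dark when I substitute an unrelated sensor.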